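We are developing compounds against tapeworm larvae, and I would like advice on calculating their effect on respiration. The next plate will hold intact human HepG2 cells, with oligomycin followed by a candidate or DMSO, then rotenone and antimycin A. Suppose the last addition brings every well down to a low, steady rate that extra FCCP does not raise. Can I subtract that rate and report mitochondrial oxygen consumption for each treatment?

Rejecting the subtraction because this is a tapeworm project would throw away valid mitochondrial rates. The concern arises in intact cells from the larvae themselves, where limited evidence shows that rotenone and antimycin can leave real respiration running.

Your wells contain human cells, and their rate falls to a plateau that an uncoupler cannot lift. That shows the block worked. Keep the same inhibitor dose and timing, subtract each well's plateau from its earlier readings, and compare the corrected rates for each candidate with DMSO.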